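Dear student,

How much is still running in a room with the lights off? In magnetic resonance imaging of deuterium, dark lamps can still add radio noise, probably because their power supplies stay live. The signal is faint enough for that to matter. A sensitive system feels whatever a switch leaves behind.

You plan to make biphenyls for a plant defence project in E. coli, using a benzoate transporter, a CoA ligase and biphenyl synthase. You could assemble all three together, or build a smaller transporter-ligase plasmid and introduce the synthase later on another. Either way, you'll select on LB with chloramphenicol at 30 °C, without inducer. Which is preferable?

The second route trusts an off switch too. Your promoters will leak, much as those supplies stay powered, and yeast extract offers traces of benzoate derivatives. Your sensitive component is the cell's small CoA pool, which probably gets locked up as benzoyl-CoA. You could lose weeks on an intermediate that won't grow.

An imager can throw the breaker, but your equivalents, tighter repression and defined medium, are untested. So assemble all three genes together. The synthase releases CoA, and even a slow enzyme can rescue cloning, which makes the bigger plasmid the better bet. Keep it beside the pair in every intermediate, and check your clones for both uptake and thioester formation.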